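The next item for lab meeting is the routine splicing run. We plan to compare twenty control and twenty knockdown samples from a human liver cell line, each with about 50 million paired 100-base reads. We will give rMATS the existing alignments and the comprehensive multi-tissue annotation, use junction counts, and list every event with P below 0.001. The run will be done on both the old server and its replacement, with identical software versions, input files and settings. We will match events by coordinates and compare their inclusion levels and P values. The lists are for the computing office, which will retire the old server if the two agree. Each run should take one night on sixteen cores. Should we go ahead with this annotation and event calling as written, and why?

Your decision is whether the new server reproduces the old one, so any weakness in the plan matters only if it could fake agreement or disagreement.

The comprehensive annotation includes isoforms that your liver cells barely express. Sparse junction counts can give unstable inclusion estimates, and an unadjusted P below 0.001 will admit some false positives among many tests. Those would matter for biological claims about the knockdown. Here, both machines receive the same reads and annotation, so a spurious event should be reproduced just as faithfully as a real one. Trimming the annotation would merely give you fewer calculations to compare.

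Could the lists agree simply because they are empty? That is very unlikely with twenty samples per group, this depth and a broad annotation. Even a weak knockdown should leave events to compare, and you are checking numerical values as well as membership.

Could sound servers appear to disagree? Running on sixteen cores may change output order or event numbering, but matching by coordinates handles that. Different processors can produce tiny rounding differences in the likelihood fitting, which might occasionally move an event across the cutoff. Such a case would be recognizable from a P value sitting almost exactly at 0.001. Inclusion levels come from simple arithmetic on junction counts and should match at the reported precision.

Reusing the alignments also removes the aligner as a source of variation, while identical versions and settings leave the machine and its environment as the thing being tested. At one night per run, there is little to save by shrinking the job.

So yes, go ahead with the annotation and event calling as written. I expect the same events and inclusion levels, with P values identical or differing only negligibly, and I am highly confident that this comparison suits the computing office's purpose.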